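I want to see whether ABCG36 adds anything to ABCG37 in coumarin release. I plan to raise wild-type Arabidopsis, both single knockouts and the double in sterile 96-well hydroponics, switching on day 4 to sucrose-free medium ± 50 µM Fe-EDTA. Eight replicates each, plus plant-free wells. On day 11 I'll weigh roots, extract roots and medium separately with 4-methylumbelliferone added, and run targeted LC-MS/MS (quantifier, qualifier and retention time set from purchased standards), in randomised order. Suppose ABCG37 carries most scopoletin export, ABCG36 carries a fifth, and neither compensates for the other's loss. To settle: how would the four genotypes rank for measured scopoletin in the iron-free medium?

The detector responds to anything that elutes at scopoletin's retention time and gives its precursor and fragment ions. Scopolin deserves attention because it can lose glucose in the ion source and produce scopoletin's transitions. However, the glucoside elutes well before scopoletin on a normal reversed-phase gradient. An unrelated compound would have to match both retention time and qualifier ratio, and vary between genotypes by roughly a fifth of the wild-type signal, to reorder neighbours. That is unlikely. If scopoletin were absent, there should be no qualifying peak, and the plant-free wells would reveal any contribution from medium or plastic.

Ion suppression could hide real signal, and 4-methylumbelliferone will not correct it perfectly unless it co-elutes. Still, all four genotypes share the same dilute medium, extracted separately from the roots, so any remaining suppression should scale the values similarly. Smaller mutant roots under iron starvation could also lower the amount per well, but the root weights allow that to be separated from export.

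The measured ranking should therefore be wild type highest, then abcg36, then abcg37, with the double knockout lowest. Per unit root mass, rough values would be 100, 80, 20 to 30, and 0 to 10, if other release routes contribute little. The gap between wild type and abcg36 will be the hardest to resolve. ABCG36's contribution should show most clearly between abcg37 and the double, where it accounts for most of the remaining export.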